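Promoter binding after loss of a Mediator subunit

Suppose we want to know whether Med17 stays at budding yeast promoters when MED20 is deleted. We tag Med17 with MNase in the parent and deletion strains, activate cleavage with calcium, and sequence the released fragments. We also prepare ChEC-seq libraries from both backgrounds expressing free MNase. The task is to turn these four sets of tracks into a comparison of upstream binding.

A deletion can change free MNase's own expression and cleavage, even after depth scaling. Dividing by a doubled control makes unchanged binding look halved. If western blots or scaled control tracks differ between genotypes, take the reference from within each library. For each gene, calculate E = log2(U/T), where U is signal in the 500 bp upstream of the transcription start and T is signal in the 500 bp centered on its accessible, unbound transcription end site. Both windows receive the same enzyme dose. Compare E between genotypes, scoring free MNase separately as a negative control.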